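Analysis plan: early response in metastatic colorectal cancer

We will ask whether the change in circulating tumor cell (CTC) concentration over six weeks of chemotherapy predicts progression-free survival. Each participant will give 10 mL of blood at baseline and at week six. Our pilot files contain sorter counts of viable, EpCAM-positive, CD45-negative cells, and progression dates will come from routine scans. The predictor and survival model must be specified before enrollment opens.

The predictor will include CD45-positive CTCs. Tumor cells can acquire CD45, for example from leukocyte vesicles, so a decline within the pilot gate could reflect altered staining without any loss of tumor cells. The affected share varies between patients, which rules out a fixed correction.

1. We will stain fresh blood for EpCAM, viability, nuclei and a single-channel lineage pool of CD3, CD14, CD16, CD19, CD20 and CD56. CD45 will occupy a separate channel. Markers expressed by the tumor will be omitted.
2. Singlet and scatter gates will be wide enough to admit leukocyte-sized cells. Live, nucleated events will be divided by lineage signal, and both groups retained regardless of CD45.
3. Fully stained healthy blood and fluorescence-minus-one controls will define EpCAM positivity in each group.
4. Lineage-negative, EpCAM-positive cells will be sorted into CD45-negative and CD45-positive subsets. Double-positive events will be imaged to remove tumor-leukocyte doublets.
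5. Lineage-positive, EpCAM-positive events will be collected separately and imaged before acceptance or rejection, since CTCs can also bear CD3, CD14 or CD16.
6. Where feasible, each subset will undergo single-cell copy-number profiling, with tumor cells expected to show alterations absent from the participant's leukocytes. We will sort surplus cells because most may fail quality control. Existing genomic support is thin and does not establish purity.
7. Equal volumes of healthy blood will establish each subset's background. Recovery controls will include tumor cells cultured across a permeable insert from leukocytes for about 16 hours, then confirmed as CD45-positive and lineage-negative.
8. CTCs per mL will equal (both lineage-negative subsets + verified lineage-positive CTCs) / mL of blood.

A Cox model starting at week six will relate the change in this total to subsequent progression or death. Subsets will also be reported individually. We will not borrow cutoffs validated on CD45-negative counts. EpCAM-negative cells and clusters will remain unmeasured.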